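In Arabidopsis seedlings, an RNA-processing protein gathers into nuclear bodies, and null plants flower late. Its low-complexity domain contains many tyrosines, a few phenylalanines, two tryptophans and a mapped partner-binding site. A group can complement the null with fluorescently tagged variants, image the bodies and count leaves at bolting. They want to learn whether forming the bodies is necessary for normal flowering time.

Rescue fails if a mutation removes either necessary condensation or another necessary interaction. Each additional residue type replaced offers another route to the second outcome, so an all-aromatic mutant favors "bodies are required," even with the binding site intact. TDP43 illustrates this: its phenylalanines drive condensation, while two tryptophans separately support splicing.

Therefore, change only the abundant tyrosines outside the site to serine, extending the substitution only if bodies persist. Alter phenylalanines and tryptophans separately, since their roles here are unknown. Compare equally expressing lines. Timely flowering without bodies argues against necessity, while late flowering remains ambiguous.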